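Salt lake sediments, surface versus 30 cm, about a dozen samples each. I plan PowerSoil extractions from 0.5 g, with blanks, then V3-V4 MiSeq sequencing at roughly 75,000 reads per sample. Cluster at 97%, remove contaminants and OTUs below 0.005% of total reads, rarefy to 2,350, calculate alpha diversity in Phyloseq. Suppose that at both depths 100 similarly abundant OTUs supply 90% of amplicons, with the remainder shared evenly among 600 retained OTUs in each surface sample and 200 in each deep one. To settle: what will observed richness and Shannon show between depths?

I first wonder whether a kit built for soil suits this material. It relies on adequate biomass, cells that break under bead beating, and chemistry that tolerates the pore water. Salt lake sediment can be briny and poor in DNA, especially at depth, so contaminants could inflate deep richness. But the blanks address that, and the stated composition already describes the amplicons recovered, so extraction doesn't change this prediction.

I worry more about rarefaction. It treats samples comparably when the read depth captures similar fractions of their taxa, and here the entire difference lies in the rare tail. At 2,350 reads, each dominant OTU gets about 21 reads and is virtually always seen, leaving just 235 reads for the rest. A rare surface OTU expects 0.39 reads, giving a 32% chance of detection. A rare deep OTU expects 1.18 reads, giving 69%. I therefore recover about 195 of 600 at the surface and 138 of 200 at depth. That unequal loss is large enough to change the interpretation.

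Shannon has little to work with even before subsampling, because the dominant 90% is equally diverse at both depths. The true values are about 5.11 and 5.00, differing by 0.1 × ln 3. Subsampling shrinks that gap to roughly 0.04.

I expect observed richness of about 295 at the surface and 238 at depth, so a true 2.3-fold difference (700 versus 300) will look like only 1.24-fold, though it should remain detectable. Shannon will be nearly equal, roughly 4.97 versus 4.93, a gap that modest biological variation could hide. I would rarefy near the smallest acceptable library instead and check the rarefaction curves. At 30,000 reads, each rare surface OTU expects five reads, which recovers almost all 700 and 300, although Shannon will still differ by only about 0.1.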